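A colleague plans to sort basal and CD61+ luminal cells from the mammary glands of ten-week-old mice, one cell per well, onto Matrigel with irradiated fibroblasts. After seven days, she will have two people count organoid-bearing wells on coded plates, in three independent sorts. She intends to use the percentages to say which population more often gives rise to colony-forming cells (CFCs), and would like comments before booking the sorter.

The readout needs changing. Counting organoids finds only about half of the luminal wells that contain CFCs, but most of the basal ones. Her luminal cells will appear to rank lower, although the two populations yield CFCs at similar frequencies. Coded plates and extra sorts cannot fix this, because the missed wells look empty to every scorer.

She should begin with pilot wells from both populations. After recording their appearance on day 7, she should harvest each separately, including those showing nothing, using 5 mg/ml dispase for 60–90 minutes at 37°C, then 0.25% trypsin/EDTA for 3–4 minutes and pipetting. Each suspension goes into adherent culture with irradiated fibroblasts, in mammary colony medium containing serum, EGF and 10 µM Y-27632, at 5% oxygen. Colonies are counted 6–7 days later and matched to the visual scores.

CFCs per positive clone should be reported separately, since a typical basal clone holds about seven times as many. If the missed wells alter her comparison, as she should expect, the main experiment must use colony-yielding wells divided by all wells replated as its frequency.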